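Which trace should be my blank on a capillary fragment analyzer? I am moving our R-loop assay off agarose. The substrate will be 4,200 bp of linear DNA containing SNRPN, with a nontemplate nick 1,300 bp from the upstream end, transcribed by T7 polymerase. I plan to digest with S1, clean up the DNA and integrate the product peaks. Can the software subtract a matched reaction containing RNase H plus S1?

No, that trace will contain your strongest product peaks. RNA covers the template strand in the hybrid. When RNase H strips it away in the presence of S1, the nicked molecule gets cut through. S1 alone mostly removes the slow R-loop material.

Set one integration window at 1,300 bp for the discrete fragment ending at the nick. Set a broad one around 2,700–2,800 bp, calculated as 4,200 minus 1,300 minus roughly 100–200 for the hybrid.

You need sixteen reactions: nicked or intact DNA, transcribed or not, each receiving no nuclease, either one singly, or both at once. Titrate S1 first until the nicked, untranscribed substrate is hardly cut. Only the nicked, transcribed double digest should show strong cleavage.

Check RNA removal off the instrument, by disappearance of the S9.6 antibody supershift. A full-length peak after RNase H alone does not establish a normal duplex. Forks survive that treatment, presumably because the displaced strand folds back on itself.

Use nicked, untranscribed DNA with both enzymes as your blank.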